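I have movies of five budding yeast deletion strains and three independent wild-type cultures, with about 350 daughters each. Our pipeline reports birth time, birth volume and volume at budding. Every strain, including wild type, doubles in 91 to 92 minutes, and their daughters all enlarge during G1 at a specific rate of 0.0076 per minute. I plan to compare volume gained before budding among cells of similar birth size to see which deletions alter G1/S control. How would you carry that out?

Your volume comparison will work. Log volume gain equals specific growth rate multiplied by G1 duration, so it misleads when strains grow at different rates. A slower daughter then adds less during a normal wait and seems to have left G1 early. Your daughters all enlarge at the same rate, so a difference in gain reflects a difference in timing, and scoring minutes would give the same ranking.

1. Retain daughters whose birth precedes the final frame by 100 minutes or more. Later arrivals are recorded as budding only if they are quick. Check that about 300 per strain remain, which is enough for confirming a hit.
2. Calculate ln(budding volume/birth volume) for every retained cell.
3. Find the 10th to 90th percentile range of birth volume for each deletion and for wild type. Divide the shared stretch into ten intervals of equal width. This keeps a strain with smaller newborns from looking delayed just because small cells normally wait longer.
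4. Within each interval, subtract the wild-type median gain from the deletion's median gain. The mean of the ten differences is its score.
5. Run a rank-sum test in each interval and merge the P values with Fisher's method, using 0.001 as an initial threshold.
6. Put your three wild-type cultures through the same comparisons against one another. Their scores give a rough idea of how large an effect can arise without any mutation, so ask for more than that.

A convincing negative score suggests that the missing gene normally restrains G1/S, while a positive one suggests that it promotes the transition. For scale, a difference of 0.076 in log gain corresponds to ten minutes in your cells. Because your endpoint is the bud, follow up any hit to see whether it changes commitment to division or bud emergence itself.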